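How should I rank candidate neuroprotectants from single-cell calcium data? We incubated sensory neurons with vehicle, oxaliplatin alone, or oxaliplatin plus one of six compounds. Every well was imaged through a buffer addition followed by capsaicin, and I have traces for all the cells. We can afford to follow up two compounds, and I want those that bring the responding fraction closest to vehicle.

Your ranking depends on how you call responders. Oxaliplatin can make neurons react to the liquid addition itself. A plain buffer mean + 3 SD threshold then climbs into the range of true responses, so a compound that leaves cells hypersensitive can appear to rescue them.

Before ranking anything, take ΔF as smoothed peak minus the preceding baseline. Pool the vehicle wells' buffer values and choose one ceiling, C, above their noise but below clear capsaicin responses. Score capsaicin in each well against `min(buffer mean + 3 SD, C)`, using all of that well's cells for the mean and SD. Also calculate the percentage whose buffer ΔF exceeds C.

Favor compounds that return both percentages toward vehicle. Because mechanically sensitive cells may also fire when capsaicin is pipetted, repeat the ranking among buffer-negative cells, bearing in mind that they are a selected subset, and verify your finalists' responses with a TRPV1 antagonist.

This rule has limited validation, so see whether the same two compounds win at other plausible values of C. Don't rely on it if noise and responses overlap heavily.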